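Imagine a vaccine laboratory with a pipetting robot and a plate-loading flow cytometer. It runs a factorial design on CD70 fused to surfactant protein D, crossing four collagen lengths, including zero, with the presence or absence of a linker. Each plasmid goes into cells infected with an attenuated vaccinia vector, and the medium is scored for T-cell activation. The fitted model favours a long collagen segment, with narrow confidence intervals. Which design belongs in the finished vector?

You cannot tell yet, because those narrow intervals describe expression from plasmids. Put the same cassette into the viral genome, and a collagen-containing fusion may be made so poorly that it loses its lead. Extra wells cannot reveal that. We have little evidence on how widely this happens, so test your own case. Construct the favourite and the best collagen-free design, probably with a linker, as parallel viruses. Infect production cells equally, harvest together and titrate the medium. Then select on reproducible activity per volume from those infections.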